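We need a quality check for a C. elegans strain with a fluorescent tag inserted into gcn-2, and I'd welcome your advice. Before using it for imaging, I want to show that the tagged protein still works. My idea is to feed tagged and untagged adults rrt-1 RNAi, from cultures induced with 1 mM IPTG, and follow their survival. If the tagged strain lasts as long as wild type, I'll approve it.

Inducing at full strength is customary, but here it could let a broken protein pass inspection. Even a gcn-2 loss-of-function mutant can die at about the same age as wild type on rrt-1 RNAi at 1 mM. At 0.25 mM, such mutants fall roughly 10% short of wild type. Weaker induction seems to preserve enough target function for the difference to emerge.

Add 0.25 mM IPTG to the liquid cultures before seeding, and include an established gcn-2 mutant alongside the tagged and untagged strains. Put all three on rrt-1 RNAi and on empty vector induced the same way, allowing about 100 adults per group over several plates. The vector plates will tell you whether the insertion alters ordinary lifespan.

Calculate the fraction of lifespan each strain loses on RNAi. First confirm that the established mutant loses more than wild type, since a run that misses that defect cannot vouch for your tag. Approve the strain if, across repeats at 0.25 mM, it tracks wild type and clearly outperforms the mutant.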